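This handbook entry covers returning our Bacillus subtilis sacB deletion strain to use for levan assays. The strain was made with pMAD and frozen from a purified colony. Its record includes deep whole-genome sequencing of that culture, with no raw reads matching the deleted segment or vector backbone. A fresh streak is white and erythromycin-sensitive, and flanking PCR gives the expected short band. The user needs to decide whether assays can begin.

Most people would compare the flanking band with the strain record and proceed, and that is right for this stock.

1. Match the band to the recorded deletion size, because this shows that the revived culture carries the intended allele. A parental band would call for restreaking and checking the tube's identity.
2. Read the sequencing entry. During pMAD construction, a clone can gain a copy of its target elsewhere, which flanking primers and vector markers miss. New candidates therefore normally need PCR with both primers inside the deleted sequence. Here, deep sequencing has already surveyed the whole genome, and a copy at any location would have contributed reads. There were none, so that PCR is unnecessary.
3. Record the color and sensitivity, because they provide a routine check that the culture agrees with its vector-free record.
4. Start the levan assays from a single colony, growing the parent alongside as the reference. Interpret the measurements as those of a verified sacB deletion strain.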